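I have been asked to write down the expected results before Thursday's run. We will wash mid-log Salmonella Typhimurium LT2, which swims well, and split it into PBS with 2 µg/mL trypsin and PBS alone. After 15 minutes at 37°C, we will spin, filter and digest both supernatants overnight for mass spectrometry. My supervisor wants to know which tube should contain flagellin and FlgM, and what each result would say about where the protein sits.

Flagellin should be prominent after trypsin. FlgM is soluble and exported, so my instinct is to put it equally in both tubes. But that assumes the protease leaves release and recovery unchanged. Washed cells may yield hardly any in a quarter of an hour in PBS alone.

I will therefore predict FlgM in the treated tube and little or none in the control, despite the overnight digestion. Damaged flagella might export more, trypsin might free cell-associated protein, or peptides might get through filtration better. Nobody has settled which, and the evidence is thin enough that I want independent cultures.

Before comparing tubes, I will label every hit as surface-anchored, secreted or cytoplasmic. Both supernatants will get fresh trypsin for about 20 hours, making poor digestion an unlikely reason for an empty control. I will also see whether FlgM follows ribosomal proteins and elongation factor Tu, which would suggest lysis.

If it appears only with trypsin, I will write "secreted, with protease-dependent recovery". That result cannot place it on the surface.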